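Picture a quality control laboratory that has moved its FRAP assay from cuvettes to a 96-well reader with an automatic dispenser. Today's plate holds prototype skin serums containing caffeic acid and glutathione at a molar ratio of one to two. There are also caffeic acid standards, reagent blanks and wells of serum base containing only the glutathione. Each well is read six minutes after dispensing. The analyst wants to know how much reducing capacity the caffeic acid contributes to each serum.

The usual approach is to subtract the glutathione wells, but that assumes the signals add, and in FRAP they do not. A thiol that gives hardly any color alone can, at twofold excess, roughly double a phenol's reading. Some pairs approach fivefold. The extra color forms only when both are present, so subtraction leaves it behind, in a well just as in a cuvette. Allowing one or two extra electrons per thiol tends to undercorrect too.

Instead, add about 2.5 moles of mercury(II) acetate per mole of glutathione before dispensing the reagent. Too little leaves active thiol, while more causes turbidity, and both read high. Confirm that mercury leaves the blank unchanged and that a masked standard mixture matches caffeic acid alone within about 10%. This dose rests on a few pure compounds, so make that check in serum base on your own reader. Mercury is highly toxic, and the plates and tips become hazardous waste.

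If the analyst later wants both ingredients counted, CUPRAC gives a nearly additive total.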